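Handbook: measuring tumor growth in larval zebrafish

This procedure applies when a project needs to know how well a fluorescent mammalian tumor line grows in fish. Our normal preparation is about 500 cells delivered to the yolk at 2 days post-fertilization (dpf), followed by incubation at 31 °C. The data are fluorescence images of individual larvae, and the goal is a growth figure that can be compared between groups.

Establish the curve's shape before choosing an endpoint. A yolk graft may expand, hold level, or shrink, even if the same cells grow well at another site. Outcomes are inconsistent between laboratories, so verify each line here.

1. **Pilot two sites.** Inject the yolk and another location, such as the perivitelline space, keeping cells and temperature identical. Otherwise, an unsuitable site can pass for a weak line.
2. **Record culture history.** Ordinary B16 mouse melanoma can reach about 1.7 times its initial burden in three days, whereas tumor-repopulating cells selected in soft fibrin can reach about 2.5 times.
3. **Image every day, noting larval age and time since injection.** Both B16 populations tend to fall sharply at 5 to 6 dpf, so a late image can conceal their growth. Continue to your final day, since early expansion does not exclude later loss.
4. **Calibrate the signal.** Calculate B = projected tumor area × mean fluorescence intensity, summed across primary and secondary sites. Confirm proportionality to known injected cell numbers so that B reflects burden, then plot 100 × B(t)/B(0).
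5. **Let the pilot determine the summary.** If it peaks, fix that day for the main experiment. Report B(peak)/B(0) as net growth and B(final)/B(peak) as persistence, because one fitted rate would blend division with loss. Without a peak, report B(final)/B(0).
6. **Investigate any fall.** Compare vehicle with a dexamethasone dose tolerated in the pilot. This drug prevents the B16 fall, favoring host rejection. Its effects are broad and adaptive immunity takes weeks to mature, so rescue does not demonstrate T-cell involvement. If the fall remains, check drug effectiveness, larval health, and reporter loss.
7. **Score spread separately.** Count distant foci, which can multiply while burden declines. To assess vessel exit before much division occurs, inject pericardially and measure extravasated area divided by total tumor area in the tail at 12 hours.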